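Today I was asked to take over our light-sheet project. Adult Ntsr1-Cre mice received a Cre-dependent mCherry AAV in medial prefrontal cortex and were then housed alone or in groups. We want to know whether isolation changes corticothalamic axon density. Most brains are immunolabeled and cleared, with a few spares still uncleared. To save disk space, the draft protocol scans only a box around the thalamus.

Each fiber in these volumes will be visible because its parent neuron took up virus and expressed Cre. Nothing in that process guarantees layer 6, and the driver's behavior in motor cortex is a poor guide here.

Prefrontal reports conflict. One pattern, from a line listed as GN209, is mostly corticothalamic layer 6 with a sprinkling of layer 5. The other, from GN220, is a limited set of layer 5a neurons that richly supply nucleus accumbens, with layer 6 unlabeled. If ours follow the second, the box would exclude a major target and I might compare background between housing groups.

I will trace our stock's origin first. That cannot settle it, because founder line has not been tested as the cause. So I will section the spares, immunostain mCherry, and place the cell bodies against calbindin and Ctip2, whose bands flank layer 5a. FoxP2 will show me layer 6.

I will also widen the scan to include accumbens and the injection site. In each brain, I will count labeled cells, divide axon length by imaged volume in both targets, and take their ratio.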